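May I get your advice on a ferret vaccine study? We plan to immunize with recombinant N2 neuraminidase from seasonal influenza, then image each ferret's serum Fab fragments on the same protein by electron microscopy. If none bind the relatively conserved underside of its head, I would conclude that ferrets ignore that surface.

You could end up calling a targeted surface ignored. That happens with the gp41 subunit in rabbits given HIV-1 trimer AMC011, where the related AMC009 trimer uncovers missed responses. Neuraminidase needs its own test.

Pick another stable N2 with the underside conserved. Image every negative serum on it and once more on your vaccine protein, using equal Fab and particle numbers. Adopt both for all ferrets if only the new N2 adds sites. Try replicates or more particles first if the rerun adds any. Otherwise, retain your original protein. Describe persistent blanks as "not detected with these probes."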